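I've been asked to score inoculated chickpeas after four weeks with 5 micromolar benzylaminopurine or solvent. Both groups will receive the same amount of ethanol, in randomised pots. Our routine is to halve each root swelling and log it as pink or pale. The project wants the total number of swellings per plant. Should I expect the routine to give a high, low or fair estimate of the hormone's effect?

Ethanol could affect the roots, but both groups get it equally.

What catches my eye is sorting by a single trait under an unusual treatment. When something else shares the trait, it inflates the category that I think I'm recognising. Mice can carry their own Staphylococcus aureus of the same sequence type as an administered strain, making failed colonisation look successful.

Here, mature cytokinin-induced pseudonodules can be pink inside and have peripheral vasculature without any rhizobia. My pink column may well include some, and a claim about infection would need infected cells in stained sections.

But to mislead me, the mix-up has to change the number I report, and that number is pink plus pale. A pseudonodule is a swelling, and contributes one whichever column it lands in. I expect a fair estimate. I'll follow the routine, add the columns and report total swellings per plant.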